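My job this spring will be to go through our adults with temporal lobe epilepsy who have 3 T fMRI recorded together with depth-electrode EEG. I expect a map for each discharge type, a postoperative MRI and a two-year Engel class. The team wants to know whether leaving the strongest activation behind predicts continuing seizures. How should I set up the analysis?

A column headed "peak removed, yes or no" won't be enough. A spared peak warns of failure when the operation missed every significant cluster, but patients often do well when a weaker cluster came out. Lumping them could make roughly four in ten of my failure calls wrong.

First I need trustworthy maps. I'll threshold positive responses at z > 3.1 and cluster P < 0.01, take the top two cluster peaks, z1 and z2, and require 0.0813·z1 + 0.6135·(z1 − z2) > 1. That will probably cost me half.

Then I must check every cluster against the coregistered cavity. Only two groups enter my Fisher's exact test of Engel I–II against III–IV: strongest peak inside, and nothing significant resected. Near misses that clip the main cluster get their own row, as do maps with only a weaker cluster removed.

Labs get different results here, so before predicting anything I'll tabulate our nothing-resected and weaker-cluster cases, once per patient, with resection size alongside. I'll test the two extremes and report both middle rows as indeterminate.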